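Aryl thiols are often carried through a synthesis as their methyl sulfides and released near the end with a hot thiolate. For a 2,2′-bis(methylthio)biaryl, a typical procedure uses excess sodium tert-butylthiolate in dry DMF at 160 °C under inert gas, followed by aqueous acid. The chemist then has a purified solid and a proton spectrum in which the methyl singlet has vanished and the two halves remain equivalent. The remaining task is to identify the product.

Count the sulfur atoms before considering their oxidation state. It is tempting to choose between the dithiol and the cyclic disulfide that it forms in air, but these conditions can expel one sulfur and deliver a dibenzothiophene as the main product. Treat that as the leading candidate. All three compounds lack the methyl singlet and share the same symmetry and aromatic coupling pattern, so a routine inspection can leave the formula wrong by a whole sulfur atom.

1. Record a high-resolution mass spectrum with soft ionization. For a starting mass M, expect M − 28.031 for the dithiol, M − 30.047 for the disulfide, and M − 62.019 for the dibenzothiophene. Add sulfur analysis whenever fragmentation could account for the lowest value.

2. Examine the protons ortho to the biaryl bond. With substituents at 5 and 5′, their couplings are no larger than about 2 Hz. In the planar dibenzothiophene they become deshielded bay protons, at roughly δ 8.2 to 8.7 in CDCl₃ with bromo, large aryl or boronate substituents. The twisted alternatives should lie further upfield, provided that similarly substituted compounds are compared.

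3. Test any proposed disulfide chemically, because the dibenzothiophene also lacks SH signals. A disulfide can be reduced reversibly to a thiol, whereas borohydride should leave the dibenzothiophene intact.

4. Where firm proof is required, compare spectra with material built from a preformed ring. Brominate dibenzothiophene at positions 2 and 8, which correspond to 5 and 5′ of the biphenyl. Then carry out a Miyaura borylation and install the aryl groups by Suzuki coupling.

Formation of an aromatic ring plausibly drives the closure, but the evidence is limited, and the mechanism, scope and temperature threshold remain unsettled. Do not extend it to sulfides lacking the 2,2′-biaryl arrangement. To retain both sulfurs, try less heat or less time, and check each attempt by mass.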